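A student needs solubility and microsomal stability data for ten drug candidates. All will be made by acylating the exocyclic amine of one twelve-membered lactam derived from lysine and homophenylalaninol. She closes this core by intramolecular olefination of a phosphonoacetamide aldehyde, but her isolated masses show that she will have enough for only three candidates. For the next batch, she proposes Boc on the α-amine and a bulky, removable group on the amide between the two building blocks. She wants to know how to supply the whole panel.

**1. Is her proposal likely to deliver more core?**

No, and it might deliver none. Substituting an amide can favor a folded chain, but her chosen nitrogen is bonded to the aldehyde's α-carbon. Bulk there probably hinders the incoming phosphonate anion enough to cancel that advantage. This rests on limited evidence, which she can check by cyclizing a little of each positional isomer.

**2. What should she build?**

She should build the precursor with 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen, away from the aldehyde. She first treats Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN, then phosphonoacetylates the resulting secondary amine. Amino alcohol coupling and Dess–Martin oxidation follow. Slow addition to Zn(OTf)₂, TMEDA and triethylamine in THF, to about 5 mM, should convert most of the aldehyde into ring. Choosing Cbz also helps, since Boc tends to cyclize less well.

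**3. How does she reach the assay samples?**

She confirms the monomer by mass spectrometry, then removes Dmb and Cbz in 9:1 TFA/thioanisole at 50 °C for four hours. She divides the amine into ten portions and acylates last, which spares any acid-sensitive substituents.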